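How long should you wait before calling a response weak? Stimulated white cells in horse blood give off a burst of light that peaks after nearly an hour, much later than is reported for several other mammals. Nobody knows why. A half-hour recording suited to those animals ends during the rise and understates the response.

Leaves engineered to make the bioplastic PHB set a similar trap. Fluorescent marker proteins peak within five days, but the polymer accumulates far more slowly, so harvesting by the markers makes working constructs look dead. Each measurement takes its stopping time from something faster.

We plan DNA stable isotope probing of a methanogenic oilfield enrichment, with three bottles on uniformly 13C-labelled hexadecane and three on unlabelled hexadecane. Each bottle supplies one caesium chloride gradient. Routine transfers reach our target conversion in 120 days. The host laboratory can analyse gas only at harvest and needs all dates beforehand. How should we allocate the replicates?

The 120 days describe only the unlabelled culture, and a deadline transferred to a slower case records a postponed response as a small one. Routine transfers serve here as the fluorescent markers, and heavy DNA as the polymer. Same-day triplicates could all contain too little label, while differences in growth stage would confound comparison with the controls.

Methanogenic cultures can degrade fully labelled hexadecane many weeks late, despite the small ordinary isotope effect and for no established reason. Unlike the light from blood, progress here cannot be watched, so the dates must cover the uncertainty.

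Give up same-day replication. Book the controls for days 108, 120 and 138, and the labelled bottles later and further apart, on days 126, 168 and 204. These are planning estimates, with day 126 covering the possibility of no delay. Measure methane before each extraction, and pair the gradients by conversion.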